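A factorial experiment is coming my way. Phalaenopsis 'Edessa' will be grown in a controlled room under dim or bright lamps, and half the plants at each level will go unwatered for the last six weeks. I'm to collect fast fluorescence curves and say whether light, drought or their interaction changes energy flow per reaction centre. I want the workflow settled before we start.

Feeding the default fluxes into a factorial model would commit me to the assumption that PSII units don't share excitation. Light is my main worry. In this orchid, several weeks at a quarter of the light, 50 against 200 µmol photons m⁻² s⁻¹, can leave estimated connectivity about half as high again. Dim plants can look lower in their fluxes, then come out higher in trapping after correction, with no significant gap in dissipation or electron transport. Most likely, extra sharing flattens their early rise, so the defaults undershoot more.

Drought should lower connectivity only modestly in young leaves, although correction can still uncover increased dissipation. Here is my order of work.

1. I'll use young leaves of one age in all four groups. Old, wilted leaves can give severalfold lower estimates, and I couldn't separate age from wilting.
2. After dark adaptation, I'll record the curves with fixed settings and keep the standard fluxes.
3. From each curve I'll pull F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms and Fm at the top.
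4. The actual early progress is W = (F100 − F50)/(FJ − F50).
5. Without sharing, I'd expect WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
6. The relative J height is VJ = (FJ − F50)/(Fm − F50), which gives C = (WE − W)/[VJ × W × (1 − WE)].
7. Every per-centre flux gets a twin, multiplied by the 1 + C from that same curve.
8. I'll compare 1 + C across the groups, then test light, watering and their interaction identically in both datasets.

I mustn't treat the twins as the truth, since optical changes or different PSII populations might produce curvature as well.

If the factors are close and no verdict moves, I'll write up the default analysis. Otherwise, both go in the report side by side. I'll claim the effects they agree on and state that the others depend on how connectivity is modelled.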